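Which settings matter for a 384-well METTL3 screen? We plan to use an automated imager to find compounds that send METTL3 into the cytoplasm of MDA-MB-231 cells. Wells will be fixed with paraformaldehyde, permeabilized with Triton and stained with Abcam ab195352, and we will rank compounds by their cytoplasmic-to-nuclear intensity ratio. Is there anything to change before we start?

**Best answer:** Switch your primary to Proteintech 15073-1-AP at 1:100, which stains METTL3 in both compartments. In cultured cells, ab195352 shows the nuclear protein but barely registers the cytoplasmic pool, even though it passes knockdown validation and detects both on westerns. Your ratio's numerator would be mostly background, so real hits could look inactive however well you tune the imager. Confirm hits by blotting nuclear and cytoplasmic fractions and, where feasible, by anti-Myc staining of Myc-tagged METTL3. Make the swap before staining your first plate.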